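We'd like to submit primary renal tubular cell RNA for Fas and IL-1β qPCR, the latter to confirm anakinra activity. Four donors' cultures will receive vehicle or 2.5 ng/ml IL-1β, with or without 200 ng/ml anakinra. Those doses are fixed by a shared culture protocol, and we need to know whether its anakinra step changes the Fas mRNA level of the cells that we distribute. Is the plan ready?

You have a strong stimulus, a partial block and a separate marker of success. In such designs, a response that needs little input can stay at maximum despite considerable inhibition. That may well happen here. Fas saturates at much less ligand than IL-1β mRNA does, which is probably why it can remain high while the marker drops tenfold. Anyone asking whether Fas depends on the receptor would need an antagonist dose proven against Fas itself.

Your question, though, is what this fixed recipe does to Fas. If residual signaling keeps it fully induced, then "no change" is the correct answer for the cells you distribute.

Send the samples as planned. We'll compare Fas within each donor and report the effect of anakinra at those doses, with a confidence interval.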